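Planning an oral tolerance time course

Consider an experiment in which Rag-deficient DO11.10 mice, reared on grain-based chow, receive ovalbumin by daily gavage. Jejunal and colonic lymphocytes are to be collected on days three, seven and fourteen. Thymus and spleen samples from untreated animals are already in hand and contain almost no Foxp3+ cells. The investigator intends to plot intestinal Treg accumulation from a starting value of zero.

The starting value comes from different organs than the rest of the curve. The thymus lacks a selecting agonist for this receptor, but the intestine contains food and microbial antigens that may cross-react with it, along with TGF-β and retinoic acid. Before the first gavage, the Foxp3+ share of gut CD4+ cells can already exceed the roughly 10–30% typical of wild-type lamina propria. A curve drawn from zero would credit all those cells to ovalbumin.

Collect untreated jejunum and colon at day zero, and include vehicle controls on the same diet thereafter. Record absolute numbers as well as frequencies. Repeat the baseline in mice given purified casein diet from before weaning, which reduces the population without eliminating it.

Phenotyping cannot replace these controls. The resident cells can resemble thymic Tregs in Helios, Neuropilin-1 and Treg-specific demethylation even when the thymus is negative. To demonstrate fresh conversion, follow sorted naive Foxp3-negative cells in congenically marked hosts.

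This pattern rests on modest evidence and has not appeared in every laboratory, so each facility should test its own untreated animals.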